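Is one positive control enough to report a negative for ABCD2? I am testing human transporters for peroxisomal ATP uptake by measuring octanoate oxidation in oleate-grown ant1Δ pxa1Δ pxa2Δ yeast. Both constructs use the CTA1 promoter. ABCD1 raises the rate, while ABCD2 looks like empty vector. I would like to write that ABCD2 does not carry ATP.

Retest on ethanol first. Oleate yields oleoyl-CoA, which apparently competes with ATP and masks ABCD2 even after washing. ABCD1 favours longer chains, so its success does not validate your medium.

Grow ABCD2 and vector strains overnight at 28°C in 2% ethanol medium without fatty acids or Tween 80. Enough β-oxidation capacity remains to repeat your assay and compare their rates. Competition is only inferred from whole cells, so add oleate to parallel cultures and look for a smaller gain. Confirm any positive with a peroxisomal ATP sensor.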